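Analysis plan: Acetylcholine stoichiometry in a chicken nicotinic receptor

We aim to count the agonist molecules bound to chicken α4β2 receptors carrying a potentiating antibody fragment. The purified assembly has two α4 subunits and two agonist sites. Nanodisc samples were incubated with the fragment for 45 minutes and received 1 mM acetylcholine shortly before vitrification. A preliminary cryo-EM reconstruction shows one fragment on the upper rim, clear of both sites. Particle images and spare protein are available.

The natural first move is to dock an agonist-bound model and count two ligands, since acetylcholine was saturating and neither entrance is covered. That could overcount by one. A potentiator that arrives first may close the lid of a subunit it touches, even remotely, and bar later agonist. Support for this is thin and comes from a different receptor, so we will test it as a prediction.

1. We will prepare a matched sample preincubated with acetylcholine before the fragment is added, recording all incubation times. This is the most important comparison and our best route to a fully occupied complex.
2. We will map every fragment contact, including marginal ones. Each α4 carries loop C for one site. In the existing sample, we predict that a contacted α4 may have a closed, empty pocket while an uncontacted α4 holds agonist.
3. We will refine both datasets without symmetry or template ligands. Within each map, a contour giving strong agonist density at the uncontacted site will be applied to the contacted site. We will interpret a difference only where the lining side chains are comparably resolved.
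4. We will measure subunit tilt and lid closure against agonist-bound and antagonist-bound references, using a silent binder if new references are needed. These measurements describe conformation and will not count toward occupancy.
5. We will take a closed pocket that lacks density only in the fragment-first sample as support for kinetic exclusion. Absence in both samples will prompt checks for competition, negative cooperativity and poor local resolution. Density at both sites in both samples will support two ligands under either condition.
6. We will measure fragment affinity with and without agonist, and current decay on washout. Tighter binding with agonist would show coupling, but would not prove that the frozen sites were filled.

Each count will be reported with its mixing order, noting that undetected agonist could still be present at low occupancy.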